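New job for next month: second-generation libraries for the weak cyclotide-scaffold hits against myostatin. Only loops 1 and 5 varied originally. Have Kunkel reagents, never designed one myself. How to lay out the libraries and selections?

I'd take two or three unrelated hits and start on p8 unless they already give a signal on p3, since monovalent display can lose weak binders. If you panned on p8, sequence the rounds and include any early, dominant clone alongside your best confirmed binder. It may mature well despite negative ELISA or SPR.

Map each parent with pooled single-position NNK variants, panning two rounds with and without target, then sequencing. This shows which positions matter and exposes fast growers. Then build in two stages.

- First, keep loops 1 and 5 and randomize untouched loops in separate NNK libraries to gain contacts. Loop 6 or 2 is a reasonable start, depending on your map and scaffold's structure. Leave the cysteines and structural residues fixed.
- Then move about ten improved clones to p3, where low valency rewards affinity. For those above twice ELISA background, rerandomize promising secondary loops and soft-randomize loops 1 and 5 using 70% parental base and 10% of each other base, which retains each residue roughly half the time. If none qualifies, stay on p8 or switch parents.

Make templates with TAA stops in the loops being mutated, so unmutated parent can't display. Prepare uracil-containing single-stranded DNA from CJ236, and design phosphorylated oligos with 15 to 18 matching bases on each side, avoiding overlap between oligos. Run a small pilot, then use about 20 µg of template and electroporate SS320, aiming for a billion transformants. Sequence 24 clones to check incorporation.

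Run four rounds in solution on biotinylated myostatin, staying near 200 nM on p8 and using roughly 200, 50, 10 and 2 nM on p3, easing off if recovery approaches the no-target control. Alternate streptavidin and neutravidin, and add excess unlabeled target as a late off-rate challenge on p3. Myostatin is sticky, so use low-binding tubes, BSA and Tween.

Rank clones by competition phage ELISA, then combine the best loops. Check several winners early by SPR as cyclic peptides, since phage display the acyclic form.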